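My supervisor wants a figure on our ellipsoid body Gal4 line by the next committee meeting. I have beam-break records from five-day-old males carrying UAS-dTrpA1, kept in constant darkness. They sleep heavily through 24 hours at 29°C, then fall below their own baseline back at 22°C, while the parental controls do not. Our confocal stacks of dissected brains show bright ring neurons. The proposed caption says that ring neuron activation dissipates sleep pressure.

Those stacks tell me nothing about the ventral nerve cord. Cells there could produce the dip even if ring neurons produce the sleep, so the caption has to wait. That separation has thin support so far, but I can check it directly.

Assuming the ring neurons are tsh-negative, I will cross the line to dTrpA1 alone and to dTrpA1 with tsh-Gal80. Driver-only and effector-only flies need both versions too. At identical confocal settings, Gal80 should abolish cord GFP and leave the rings bright.

I will keep males and darkness, and record every genotype together across baseline, the warm day and a full recovery day. Each phase gets its own score, calculated as (experimental − its baseline) − (control − its baseline), and its own test of whether Gal80 changes it.

If equally heavy sleep comes without the dip, the dip needs tsh-expressing cells and the caption goes. Weaker induction would leave a smaller true rebound possible. Keeping both phases would leave homeostasis open, while losing both would mean ring neurons alone cannot be credited.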